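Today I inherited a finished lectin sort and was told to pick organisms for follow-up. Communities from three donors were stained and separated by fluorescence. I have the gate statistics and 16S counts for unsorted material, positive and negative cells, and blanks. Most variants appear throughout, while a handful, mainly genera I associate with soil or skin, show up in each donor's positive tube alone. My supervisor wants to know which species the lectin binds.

The usual approach is to delete everything missing from the input and rank the remainder, which protects the scores but can throw away binders. My handful could be scarce cells that the sorter concentrated. They could also have fallen in during handling and still bind perfectly well.

So I will restrict only the scoring. Variants present in all inputs, and above 0.1% in at least two, get the positive share of events multiplied by their positive-to-input abundance ratio, averaged over donors. The handful go on another sheet without numbers, since a pseudocount would manufacture their scores.

Recurrence could also mean reagent DNA. I will move down any that reach similar levels in reagent blanks, sheath fluid or equally sized negative fractions.

Then I will grow organisms from both sheets and run them on the cytometer, titrating around the sorting dose with unstained and antibody-only controls. I need to see competition by sugar, plus inhibition by 10 mM EGTA if this lectin depends on calcium. Anything confirmed from the extra sheet gets described as a binder detected only after sorting, with its origin left open.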